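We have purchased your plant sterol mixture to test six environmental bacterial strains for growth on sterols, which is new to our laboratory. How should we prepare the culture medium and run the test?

We suggest starting with 0.5 g/L sterols in a mineral medium without other carbon. As they are practically insoluble, weigh 10 mg into each 100 mL flask, add 20 mL of medium, autoclave, and sonicate to disperse.

Inoculate triplicates with washed cells to a calculated OD600 of 0.05 and shake at the strains' usual temperature for two to three weeks. Include uninoculated sterol flasks, plus no-carbon and acetate controls for each strain.

Because particles distort OD, measure cell protein, and extract whole parallel flasks with ethyl acetate for sterol analysis by GC. Protein gain and sterol loss relative to the controls, repeated after transfer, demonstrate growth.

Retest negative strains with 1% methyl-β-cyclodextrin and, separately, 0.05% tyloxapol to improve availability, including carrier-only controls. Try both, because the carrier that works for cholesterol varies by strain, and plant sterols may behave similarly. Avoid Tween 80, which many bacteria grow on.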